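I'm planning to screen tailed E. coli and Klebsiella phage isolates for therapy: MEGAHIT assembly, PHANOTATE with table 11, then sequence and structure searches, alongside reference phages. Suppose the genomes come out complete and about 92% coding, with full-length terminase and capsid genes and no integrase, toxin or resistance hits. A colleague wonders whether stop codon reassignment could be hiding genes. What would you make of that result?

Consider what the phage needs once its DNA enters the cell. Within minutes, host ribosomes are translating its messages, and release factors end translation at the usual stops. A phage that uses TAG or TGA as a sense codon has to get past this, typically with a suppressor tRNA, and its reassigned codons tend to be common in late genes for packaging, structure and lysis.

Your colleague's mechanism is real, but it leaves a recognisable mark. Read with table 11, those genes break into pieces, and coding density typically falls well below normal, often to roughly 70%. The large terminase and major capsid genes are long enough that they would be very likely to contain reassigned codons. Finding them at full length in a genome that is 92% coding is what ordinary translation predicts. Reassignment is also best known in certain uncultured gut phage groups, and is not typical of cultured E. coli and Klebsiella phages.

I did consider whether PHANOTATE could flatter the density, since it favours closely packed genes and can fill gaps with short reading frames. That makes 92% less persuasive on its own, but it cannot create a full-length terminase across in-frame stops. To fool you, recoding would have to spare those genes while fragmenting an unwanted gene so thoroughly that no piece gave a sequence or structure match. That is a remote combination.

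I would take the result at face value: these phages very probably use the standard bacterial code, table 11 is appropriate, and reassignment is not hiding genes. I would revisit it only for an isolate with low coding density or conserved genes repeatedly split at the same stop codon, especially with a matching suppressor tRNA. Your genomes pass this screen for recognisable integrase, toxin and resistance genes, and can move on to the usual host range and lytic behaviour testing.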